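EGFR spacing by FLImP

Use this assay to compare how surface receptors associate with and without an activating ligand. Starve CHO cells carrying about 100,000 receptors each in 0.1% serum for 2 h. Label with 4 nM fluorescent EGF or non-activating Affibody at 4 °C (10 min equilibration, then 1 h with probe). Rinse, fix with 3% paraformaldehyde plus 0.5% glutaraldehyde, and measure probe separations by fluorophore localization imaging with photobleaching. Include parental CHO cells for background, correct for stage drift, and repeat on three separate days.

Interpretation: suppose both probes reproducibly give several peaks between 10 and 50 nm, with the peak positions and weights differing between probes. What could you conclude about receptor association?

FLImP measures the distance between nearby fluorophores from the shift in their combined image as each bleaches. A dimer gives one short separation, up to roughly 15 nm, whereas larger ordered assemblies add longer ones. Chance neighbours give a smooth background.

Labelling at 4 °C keeps receptors on the surface by blocking endocytosis. Chilling also disassembles microtubules and changes lipid packing, so could it produce the pattern? Both samples receive the same chilling, so it cannot by itself explain a difference between probes. Resized membrane domains would also tend to change broad crowding, whereas repeatable spacings at this scale point to protein contacts. Cold may shift the proportions of complexes without undoing the comparison.

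Conclude that, under these conditions, EGFR forms assemblies larger than dimers both with and without activating ligand, and that EGF-bound assemblies are organized differently. Shifts exceeding the few nanometres attributable to dye placement indicate altered geometry. Report peak positions with their uncertainties, and give weights as fractions of measured separations, since they also depend on probe occupancy.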